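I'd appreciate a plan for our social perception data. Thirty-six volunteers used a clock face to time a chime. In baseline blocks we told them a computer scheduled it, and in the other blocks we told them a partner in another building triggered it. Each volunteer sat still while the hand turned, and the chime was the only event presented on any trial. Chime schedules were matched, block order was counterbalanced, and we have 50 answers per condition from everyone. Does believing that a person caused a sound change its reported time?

Subtract each volunteer's mean baseline error from their mean error in the partner condition. That difference removes their constant bias in reading the clock and directly addresses your question.

More would be needed if volunteers experienced both an action and its outcome on the same trial. They could then sometimes report the action when asked about the sound, pulling the mean earlier by approximately the frequency of that mistake times the delay. Because this resembles binding, you would have to compare a false-report mixture with null and causal-inference models. Your volunteers neither make nor witness a triggering action. The chime is the only event with a clock position to remember, so the standard analysis is appropriate.

1. Calculate the reported minus the true hand angle for every trial. Wrap the difference to between −180 and +180 degrees so that answers across the top of the dial are scored properly.

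2. Divide by 360 and multiply by the rotation period in milliseconds. A negative error means that the chime was reported early.

3. Apply your planned exclusions, such as audio failures and missing answers, identically in both conditions. Plot the remaining errors to catch recording faults.

4. Average within each volunteer and condition, then take partner minus computer. You will have 36 differences.

5. Test those differences against zero with a two-sided t test on 35 degrees of freedom. The standard error is their standard deviation divided by 6, and the 95% confidence interval is their mean plus or minus 2.03 standard errors.

6. Present both condition means, the difference and its interval, along with a plot of individual differences marked by block order.

An interval wholly below zero supports the conclusion that people report a sound earlier when told that someone caused it. If it spans zero, use its limits to say how large an effect remains plausible.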